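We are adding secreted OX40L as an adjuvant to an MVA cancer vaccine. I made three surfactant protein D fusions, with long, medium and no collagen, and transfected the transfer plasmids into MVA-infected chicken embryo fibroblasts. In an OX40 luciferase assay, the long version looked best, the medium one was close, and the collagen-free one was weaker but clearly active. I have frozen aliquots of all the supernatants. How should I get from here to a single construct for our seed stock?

Postpone the choice until you have compared recombinant viruses, and make sure one of them is collagen-free. Supernatant activity is roughly protein concentration multiplied by activity per unit protein. Collagen-containing fusions can be made well from a plasmid and poorly from the genome, even with the same cassette and cells, so your two leaders could fail together. The evidence comes from one fusion partner in Copenhagen vaccinia. In MVA the risk is plausible but untested, and these steps will check it.

1. Complete the screen by testing each collagen length with and without a flexible linker between the coiled coil and OX40L. A linker can improve the collagen-free design. Keep the N-terminal peptide and coiled coil, which support oligomerisation without collagen.
2. Shortlist two or three active, structurally different designs. Include the best collagen-free one even if it still trails.
3. Build those viruses now, in parallel, so that a disappointing leader does not cost you another round of construction.
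4. Verify their sequences and titre the stocks. Infect your production fibroblasts side by side, matching multiplicity of infection and harvest time.
5. Serially dilute the new supernatants alongside your saved screening samples. Score each as the dilution factor giving one fixed luciferase signal below saturation. Divide each collagen design's score by the collagen-free score, separately for the screen and the recombinants. A ratio that moves from above one to below one marks a reversal.
6. Run a reducing immunoblot of the medium against an epitope all the designs share. Faint bands indicate low yield, while normal bands with little activity suggest poor function or assembly. A non-reducing blot shows only disulfide-linked multimers.
7. Bank the recombinant with the highest reproducible activity per volume, after confirming that it replicates like empty MVA in these fibroblasts.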